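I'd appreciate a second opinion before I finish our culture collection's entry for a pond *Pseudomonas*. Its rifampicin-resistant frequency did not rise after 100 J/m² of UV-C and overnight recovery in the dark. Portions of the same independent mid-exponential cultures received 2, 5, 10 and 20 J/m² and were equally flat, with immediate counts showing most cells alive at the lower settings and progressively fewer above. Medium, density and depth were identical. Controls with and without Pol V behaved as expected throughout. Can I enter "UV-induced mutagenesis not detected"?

Counts like yours come from cells that survive exposure, fix a mutation and leave descendants during recovery. They can mislead when the only dose used kills so much of the population that induced mutants are probably lost, with regrowth covering up the damage. That is why a negative at 100 J/m² alone would be inconclusive.

Your cultures, however, also received low doses that most cells survived, and those gave no increase either. Excessive killing cannot explain that. Your reading is right, and you can complete the usual analysis with the data you have.

1. Express each immediate viable count as a fraction of its unirradiated partner. These values describe the actual suspensions, so you need no separate survival curve on agar.
2. For every recovered culture, divide resistant cells by total viable cells, allowing for dilution and plated volume.
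3. Take the median of those frequencies at each setting and divide it by the unirradiated median. Show the spread among cultures as well, so readers can judge how small a rise might have escaped notice.
4. Document the comparisons with a rank-based test and a correction for testing several doses.
5. Tabulate the two controls in the same way. Their behaviour, together with the graded killing of your isolate, shows that UV reached the cells and that the assay could reveal induction.
6. Enter "UV-induced mutagenesis not detected at 2 to 100 J/m²", and attach survival and induction for each setting, along with the exposure conditions.

You have no reason to extend the series downward. That would be needed if the lowest setting had produced the strongest response or had still killed heavily, and neither happened.

Keep the entry to the phenotype under these conditions. Whether the isolate has Pol V is a separate, genetic question, and your proposed wording rightly leaves it open.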